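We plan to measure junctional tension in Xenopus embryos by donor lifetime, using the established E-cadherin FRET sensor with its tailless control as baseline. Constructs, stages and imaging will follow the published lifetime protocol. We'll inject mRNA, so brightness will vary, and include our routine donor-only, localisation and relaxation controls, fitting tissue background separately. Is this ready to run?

Uneven brightness is the usual objection, but you are measuring lifetime, which is largely independent of how much fluorophore is present.

A subtler question is whether a shortened protein makes a fair zero. A reference that imitates the effect being sought will eat into it. For that to invert your result, losing the anchor would have to lengthen donor lifetime more than tension does. Truncated nesprin-2G and NEMP1 do read longer than their sensors in mouse embryos, for reasons still unproven, and subtracting them implies negative tension.

You, however, are using E-cadherin in Xenopus, a pair already known to fall in the expected order by lifetime imaging, with more FRET in the tailless control. Run it with the routine controls you list and nothing extra. Keep the fast background component out of the reported lifetime as planned, treat embryos as replicates, and read the sensor's excess over the tailless baseline as relative tension.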